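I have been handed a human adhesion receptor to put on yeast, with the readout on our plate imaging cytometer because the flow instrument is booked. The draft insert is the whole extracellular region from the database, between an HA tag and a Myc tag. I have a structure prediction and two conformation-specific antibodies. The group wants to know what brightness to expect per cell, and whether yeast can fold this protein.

I cannot assume normal display, whichever instrument reads it. The annotation marks topology, so it may include a short hydrophobic stretch beside the membrane. Like a retained native signal peptide, that can dim both tags and nearly abolish conformational binding. I will omit the native signal peptide and build versions with and without any such stretch, sparing the fold, structural cysteines and epitopes. Across three inductions, I will divide each background-corrected signal by the trimmed version's. The evidence comes from one protein, so I need this comparison before blaming the fold.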